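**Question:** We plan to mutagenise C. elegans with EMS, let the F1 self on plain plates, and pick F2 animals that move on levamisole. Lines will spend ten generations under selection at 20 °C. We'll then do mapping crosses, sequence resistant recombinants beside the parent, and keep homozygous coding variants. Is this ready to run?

**Best answer:** Most people would worry about incidental EMS mutations, but your mapping crosses will exclude most of those.

The subtler issue is the long interval between choosing an animal and reading its genotype. Populations can shed costly genetic material even under selection. Rhodopseudomonas bacteria, for instance, can grow in kanamycin while most apparently lack the resistance plasmid, possibly because killing is slow.

For such loss to mislead you, the founder must depend on something its descendants can discard. A selected F1 may depend on two heterozygous recessive mutations, and lose the one in an essential gene once the other becomes homozygous. That calls for sequencing the earliest stock and keeping heterozygous calls.

Your selection begins in the F2, where recessive mutants are already homozygous, and selfing preserves the causal genotype. Run it as written, homozygous filter included.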